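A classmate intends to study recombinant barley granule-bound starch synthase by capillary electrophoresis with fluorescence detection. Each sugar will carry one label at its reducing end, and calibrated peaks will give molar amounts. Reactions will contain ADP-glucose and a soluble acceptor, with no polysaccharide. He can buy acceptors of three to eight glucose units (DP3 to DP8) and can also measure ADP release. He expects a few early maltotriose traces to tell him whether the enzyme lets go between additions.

**1. Which reactions does he need, and why?**

He needs products beyond DP7. Whatever the separation method, this enzyme looks distributive through DP6, builds up DP7, and forms a low tail reaching about DP20. Its activity also nearly triples at DP8. Early traces would show only the short-chain behavior.

He should combine 1 mg/mL enzyme with 5 mM maltotriose, save a starting sample, add 7.5 mM ADP-glucose, and sample for up to 24 hours. A parallel DP8 reaction needs sampling within minutes, as it is essentially over in an hour. Each aliquot is heated at 95°C for two minutes before labeling. Late samples with rising amounts of chains shorter than the acceptor are left out.

**2. What should he compare the traces with?**

He should calculate what release after every addition would produce. First he measures initial ADP-release rates on each length, with 10 mM acceptor and 1 mM ADP-glucose at pH 8.5 and 37°C. These supply the relative rates k in dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. He solves the equations with several choices of rates above DP8 and compares profiles having the same total glucose added. An unexplained tail counts against the rates and model tried, though either retention or much faster extension of free long chains could produce it.

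**3. What would justify calling the enzyme processive?**

Multiple additions must persist as conversion approaches zero. With release, their share of products is about rx/2, where x is fractional conversion and r is the product's rate relative to the acceptor's. That share disappears as x shrinks. He should take several low-conversion DP8 samples, subtract the starting impurities, and plot (DP10 and longer)/(DP9 and longer) against x. He should report support for processivity if the intercept is clearly positive, and treat DP8 as distributive if it approaches zero.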